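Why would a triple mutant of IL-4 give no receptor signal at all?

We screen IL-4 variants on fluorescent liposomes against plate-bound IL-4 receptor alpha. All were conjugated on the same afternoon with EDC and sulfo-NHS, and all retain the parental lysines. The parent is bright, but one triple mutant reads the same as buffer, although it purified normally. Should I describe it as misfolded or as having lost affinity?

A well lights up only when protein has coupled to the liposome, faces outward and binds the receptor. Your blank could come from any of those stages, so neither description is justified yet. A few substitutions can silence an EDC conjugate of a functional protein with every lysine intact, probably by shifting coupling yield and orientation. How often this happens is unknown.

Remake the parent and variants with an identical terminal Avi-tag remote from the receptor site. Biotinylate with BirA, clear out the free biotin, and verify labeling by a neutravidin gel shift. Load them onto aliquots of one streptavidin liposome preparation, titrating from about 1–4 nM protein with 1 µM lipid. Compare at matched molar loading, at or below the signal maximum, with blocker-only wells for each variant. If the mutant's signal returns, the earlier conjugation was responsible.

For a quicker answer, run the uncoupled mutant against the receptor by BLI or SPR. Until you have either result, write that "the conjugate showed no detectable binding."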